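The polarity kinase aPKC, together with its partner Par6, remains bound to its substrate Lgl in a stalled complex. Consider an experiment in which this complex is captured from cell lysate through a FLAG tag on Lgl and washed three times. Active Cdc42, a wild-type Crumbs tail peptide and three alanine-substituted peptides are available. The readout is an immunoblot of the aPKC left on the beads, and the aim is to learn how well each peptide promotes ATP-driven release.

The usual approach adds regulators and ATP straight to the washed beads, which bypasses the regulated step. Cdc42 and Crumbs appear to speed ADP departure from the stalled kinase, but isolated complexes behave as mostly empty. ATP alone therefore releases about 80% within minutes, and all four peptides would look alike.

Restore the stalled state first with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Try 10–15 minutes, leave the ADP in, and bring the beads to 16 °C. Take time zero, then add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, followed immediately by 100 µM ATP. Collect and wash beads at 2.5, 5, 10 and 15 minutes.

Normalize aPKC/Lgl to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare initial rates, k(1 − P), against ATP alone.

Nucleotide occupancy is inferred and variant ranking is untested, so first confirm that loading suppresses release by ATP alone and that wild-type regulators restore it.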